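How much can you trust a wash that another cell type tolerates? Cultured intestinal glands can detach in magnesium-free buffer that leaves a gut cell line unharmed, probably because their adhesion proteins need magnesium. Glands lost in washing then read as reduced hormone. An ordinary liquid change can alter the specimen itself.

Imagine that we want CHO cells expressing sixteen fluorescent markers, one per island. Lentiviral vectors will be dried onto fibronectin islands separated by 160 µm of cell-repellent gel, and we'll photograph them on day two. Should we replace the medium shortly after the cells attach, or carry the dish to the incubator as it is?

The first option disturbs an attachment that is still forming, and weakly held things tend to leave with the liquid. Our settling cells resemble those glands, except that they, or the vector, could land next door. We would then attribute one marker's pattern to another construct. Nothing here points to missing magnesium, so the remedy lies in handling.

With HEK293 cells, rinsing before seeding or after attachment can increase cross-contamination, while undisturbed vector mostly stays in position. For CHO cells that is only a suspicion, but start with the second option. Seed the unrinsed print, give it 30 minutes at room temperature, and incubate in the same medium. Count fluorescent cells on vector-free islands, and adopt a rinse only if a matched dish does better.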